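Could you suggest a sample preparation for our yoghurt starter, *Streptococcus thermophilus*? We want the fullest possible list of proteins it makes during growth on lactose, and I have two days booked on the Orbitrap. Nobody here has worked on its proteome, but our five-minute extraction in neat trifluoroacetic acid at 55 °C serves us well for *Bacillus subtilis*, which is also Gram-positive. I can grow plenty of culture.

Most people would reuse the acid protocol and check protein yield. However, success need not transfer between Gram-positives: *Staphylococcus aureus* can lose roughly two-thirds of its peptide identifications despite normal yield and complete killing. Your starter may or may not suffer similarly.

Split one culture into three acid preparations and three bead-beaten in 2% SDS, removing the detergent before digestion. Run equal peptide loads with identical acquisition. Turn off match-between-runs, since transferred identifications hide losses. Compare fully cleaved peptide counts, proteome coverage and precision, and keep the acid only if depth is comparable.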